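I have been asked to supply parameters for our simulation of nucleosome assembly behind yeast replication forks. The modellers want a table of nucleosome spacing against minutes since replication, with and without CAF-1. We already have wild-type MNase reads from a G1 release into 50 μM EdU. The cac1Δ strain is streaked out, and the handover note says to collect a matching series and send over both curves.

A quick matching series could make the model attribute label-induced stress to missing CAF-1. In cac1Δ, that much EdU can engage the checkpoint and cripple S phase, although unlabelled cells replicate roughly on schedule. Both my spacing values and my time axis would be suspect, and sampling later would still mean sampling stressed cells.

So I need new curves for both strains, labelled by density. I'll make their DNA uniformly heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest with alpha factor for 90 minutes, and maintain arrest for another 60 in light medium. After release at 23°C without EdU, I'll fix across S phase, digest with MNase, and separate heavy-light from heavy-heavy DNA in CsCl for sequencing.

Spacing will come from promoter-aligned peaks in the replicated fraction versus the unreplicated one, backed by dinucleosome lengths. Age will be the one-sided distance from isolated origins containing half the replicated reads, divided by 1.6 kb/min, once I have checked that both strains spread alike. I'll mark ages below about five minutes as unmeasured.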